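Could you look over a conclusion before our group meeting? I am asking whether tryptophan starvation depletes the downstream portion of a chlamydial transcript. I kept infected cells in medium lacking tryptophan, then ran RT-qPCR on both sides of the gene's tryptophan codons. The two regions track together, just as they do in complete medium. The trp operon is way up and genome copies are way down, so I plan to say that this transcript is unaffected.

What stands out is that you removed tryptophan only from the medium. That can raise trpRBA roughly a hundredfold and push Chlamydia into persistence while leaving even ytgCR, a responsive gene, without downstream loss (polarity). Leftover host tryptophan may keep enough tRNA charged. This explanation is unmeasured and the evidence covers one gene in serovar L2, so compare treatments yourself.

Set up complete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with 120 µM indolmycin, which blocks tryptophanyl-tRNA charging. Hours 8 to 28 after infection suit HeLa cells. Add a confirming arm with interferon-gamma, titrated for your line.

Before looking at your target, check that ytgD:ytgA drops below its control value. This shows that the treatment can cause polarity, which neither of your present markers establishes. Then compare your target's 2^(Ct5′ − Ct3′) across arms, with similarly spaced groEL_1 amplicons as a tryptophan-free control.

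At the meeting, say that you detected no polarity with medium withdrawal and that harsher starvation remains untested.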